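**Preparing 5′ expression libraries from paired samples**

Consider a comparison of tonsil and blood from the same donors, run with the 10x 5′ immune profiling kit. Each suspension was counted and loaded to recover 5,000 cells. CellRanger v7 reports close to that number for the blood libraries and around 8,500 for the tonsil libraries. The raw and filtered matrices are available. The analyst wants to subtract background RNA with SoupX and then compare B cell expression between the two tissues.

Settle the cell calls first, because the tonsil surplus may consist of empty droplets and damaged cells. SoupX measures contamination from marker genes appearing in clusters that should lack them. A cluster of empty droplets looks almost wholly contaminated, which is probably why accepting the default calls can inflate the estimate severalfold. Correction then removes real expression.

Treat each library separately.

1. Draw a histogram of log UMI counts per called barcode. A separate low peak, together with surplus calls, suggests overcalling. Libraries with neither sign need no cap.
2. Rerun affected libraries through `cellranger count` with `--force-cells` about 20% above expected recovery, here `--force-cells=6000`. This step matters most. Setting `--expect-cells` imposes no limit.
3. Redraw the histogram. Part of the low peak should survive, showing that the cutoff reaches beyond the good cells. If none does, raise the cap, perhaps to 7,000.
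4. Place a UMI threshold at the trough between the peaks.
5. Cluster provisionally. Suspect barcodes below the threshold tend to group together, often between related cell types on a UMAP. As an added precaution, remove them unless they have distinctive markers.
6. Recluster, and supply SoupX with the retained counts, the new clusters and the complete raw matrix. Run `autoEstCont`.
7. Repeat at nearby caps, and run `adjustCounts` once the estimate is stable and plausible. Whole cells commonly give 0–10%, so a far higher value calls for another look at the barcodes.

The supporting evidence comes from one tissue and lacks an independent measure of contamination, so trust stability over the 20% margin. Forcing can do harm if the loading count is unreliable or the low peak holds real RNA-poor cells, such as neutrophils. Nuclei preparations can be truly more contaminated.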